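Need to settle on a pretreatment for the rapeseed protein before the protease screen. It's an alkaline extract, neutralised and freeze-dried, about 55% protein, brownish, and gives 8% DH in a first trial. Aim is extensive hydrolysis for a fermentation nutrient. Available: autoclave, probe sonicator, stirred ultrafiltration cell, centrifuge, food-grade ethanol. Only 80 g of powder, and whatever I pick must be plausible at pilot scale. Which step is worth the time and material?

I'd spend the material on moist heat. It unfolds the storage proteins, reduces protease inhibitor activity and scales easily in a jacketed tank. Start with a 5% slurry at pH 7 to 8, hold it at 90 to 95 °C for 15 minutes, then cool and digest the whole suspension, including any precipitate. Avoid heating at strongly alkaline pH, which damages lysine and cysteine.

Before committing, compare 2 g portions in duplicate: untreated, heated, autoclaved at 121 °C for 15 minutes, ethanol washed, and desalted. That uses 20 g. Digest at equal protein loading and measure both DH, corrected for each time-zero blank, and soluble nitrogen per gram of starting powder. Autoclaving may open up the stubborn napin fraction, but can also worsen aggregation and browning.

For the wash, use two 30 minute extractions in ten volumes of 70% ethanol, centrifuge and dry off the solvent. It removes free phenolics, though not those already bound during alkaline extraction. Solvent handling is only worthwhile if it wins clearly or your organism grows better on that digest. I'd skip sonication, which scales poorly.

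Desalting tests whether neutralisation salts or other small solutes are holding back the protease, which is possible but uncertain for rapeseed. Centrifuge first to limit fouling, diafilter the supernatant with water on a 3 to 5 kDa membrane until conductivity is low and steady, then recombine with the pellet and remeasure protein before dosing.

If nothing beats the control, screen the powder untreated. Either way, include an endoprotease followed by an exopeptidase blend, as that will probably raise DH more than any pretreatment.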